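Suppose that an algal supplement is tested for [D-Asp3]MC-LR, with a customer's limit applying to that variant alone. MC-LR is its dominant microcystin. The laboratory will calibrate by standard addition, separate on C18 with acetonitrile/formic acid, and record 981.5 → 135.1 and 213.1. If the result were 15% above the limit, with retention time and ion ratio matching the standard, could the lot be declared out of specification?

Ion suppression is the usual concern with such a matrix, but standard addition compensates for it. The weaker point is that a minor compound is being identified, among close relatives, by traits that may run in the family. Substances that coincide on the measured scale are counted together under the expected name. On mouse brain blots, for example, an amyloid antibody can give a band near 55 kDa, possibly by binding tau, which could be tallied as a 56 kDa amyloid assembly.

Here the uncounted relatives would be dmAdda isomers, which can accompany MC-LR and lack a methyl on the Adda backbone. Their typical levels are poorly known. However, at equal response, one part of them to five of analyte would add 20%, enough to fail this lot wrongly.

The result therefore establishes only a sum of isomers. The dmAdda forms share the precursor, can coelute with [D-Asp3]MC-LR, and yield both generic fragments, so they pass both identity checks. Reanalyse the extract with ions that show where the methyl is missing. Quantify on 981.5 → 539.3 and qualify on 375.2, which should give matching concentrations. Also record their 14 Da counterparts, 553.3 and 361.2, whose joint appearance beneath the analyte indicates dmAdda forms. Judge the lot on the 539.3 value.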